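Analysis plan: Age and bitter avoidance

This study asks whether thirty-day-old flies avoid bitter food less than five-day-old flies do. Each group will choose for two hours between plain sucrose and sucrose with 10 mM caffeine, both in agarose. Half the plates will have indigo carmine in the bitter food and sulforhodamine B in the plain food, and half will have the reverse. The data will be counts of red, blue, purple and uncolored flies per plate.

Both dye arrangements will be analyzed. A fixed assignment is needed when a compound hides one dye, as papaverine can with indigo carmine, exaggerating avoidance unless it is kept in the red food. Our compound is caffeine, for which that problem has not been reported, so the usual swap is appropriate and cancels dye preference.

For each plate with at least 50% colored flies, we will calculate (caffeine color − plain color)/(red + blue + purple). We will average across the two arrangements, compare the ages with plates as replicates, and report participation separately.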